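Seeing Staphylococcus aureus grow in a high dose of a plant flavonol, a hasty reader would call the compound useless. Yet some flavonols stop growth at lower doses and fail at higher ones, possibly because they clump or precipitate. A negative result at one generous concentration may say more about the state of the test substance than about its target.

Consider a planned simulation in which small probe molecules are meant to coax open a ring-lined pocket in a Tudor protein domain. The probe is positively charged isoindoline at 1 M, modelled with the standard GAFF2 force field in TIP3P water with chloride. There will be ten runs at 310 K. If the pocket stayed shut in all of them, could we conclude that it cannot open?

This is another verdict resting on a single large dose of a flat, greasy molecule. The probe stands where the flavonol did, and the shut pocket where the thriving culture did. If probes cluster, fewer reach the protein, and a usable drug target might be abandoned.

For flavonols clumping is conjecture, but in this model isoindoline's rings do stack, charge notwithstanding. And where a microbiologist must dilute, a simulator can forbid the contact. Look for persistent stacks with ring centres 3.5–6 Å apart. If they are there, give each ring centre an uncharged dummy atom that repels only other dummies, using Lennard-Jones parameters Rmin = 12 Å and ε = 0.0001 kcal/mol. Verify that the probes now spread evenly, and repeat the runs before judging the pocket.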